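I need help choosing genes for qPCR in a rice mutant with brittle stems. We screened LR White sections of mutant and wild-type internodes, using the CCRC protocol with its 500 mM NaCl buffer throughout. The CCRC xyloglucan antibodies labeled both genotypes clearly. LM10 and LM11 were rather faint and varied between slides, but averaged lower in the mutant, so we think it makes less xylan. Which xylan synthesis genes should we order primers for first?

Hold the primer order, because these images do not yet establish a xylan defect. LM antibodies can bind unpredictably at 500 mM NaCl, and that variation could produce or hide a difference between genotypes. Good CCRC staining offers no reassurance about them.

Cut adjacent sections from replicate plants of each genotype. Process half as before, and half with 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for every wash and the anti-rat secondary dilution. Keep antibody lots, concentrations, incubation times and camera settings the same. Give each condition a known xylan-positive section and a no-primary control. This check matters because the salt effect is a practical observation from Arabidopsis, of unmeasured size.

If lower salt restores specific labeling, replace the old measurements and compare genotypes entirely at 100 mM. If even the positive section stays faint in both buffers, investigate the secondary and primaries.

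Should the mutant remain dimmer at 100 mM with bright controls, it has fewer accessible epitopes. Masking or altered substitution could cause that, so confirm xylan content chemically before concentrating on synthesis genes.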